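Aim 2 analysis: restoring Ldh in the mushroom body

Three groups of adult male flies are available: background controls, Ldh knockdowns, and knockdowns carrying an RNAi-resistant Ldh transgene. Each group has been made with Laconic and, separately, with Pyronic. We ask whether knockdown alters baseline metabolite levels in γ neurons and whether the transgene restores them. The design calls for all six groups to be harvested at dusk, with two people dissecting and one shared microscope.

Six groups cannot be imaged alive on one microscope without drifting well past dusk. Because a short, cold fixation leaves steady-state genotype differences readable, harvesting and imaging will be separated.

**Preparation.** Dissectors will rotate through groups, moving each brain promptly from PBS into ice-cold 4% paraformaldehyde for exactly 40 minutes. Rinsed brains will share one mounting medium and stay dark at 4°C until morning.

**Validation.** Support for this approach is slim, and slide stability is unestablished. Laconic brains exposed to 40 mM lactate or plain PBS will therefore be fixed and stored with each batch. Unless lactate lowers the ratio, an absent genotype effect will be considered uninterpretable.

**Measurement.** Using 458 nm excitation and linear unmixing, each brain will contribute one YFP/CFP value per lobe. Pooling lobes could dilute the effect.

**Interpretation.** Metabolite binding lowers both sensors' ratios. If Ldh maintains a resting lactate pool, knockdown should increase the γ lobe Laconic ratio and decrease the Pyronic ratio, with rescue reversing both. The α lobes should stay constant. All conclusions will be relative.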